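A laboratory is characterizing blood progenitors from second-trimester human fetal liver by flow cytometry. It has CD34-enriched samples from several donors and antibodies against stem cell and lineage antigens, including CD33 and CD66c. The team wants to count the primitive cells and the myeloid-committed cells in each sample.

**Question 1. How large should the team expect the CD66c-positive gate to be, and what does membership mean?**

It may hold much or even most of the CD34+ population, as may the CD33 gate. The small granulocyte-committed tail familiar from postnatal marrow is a poor guide to liver at 16–22 post-conception weeks. Treating positivity as commitment risks overcounting myeloid cells and undercounting primitive ones. This expectation rests on limited, qualitative evidence, so each new clone, age or tissue needs its own measurement. Only sorting and functional tests can establish commitment or engraftment.

**Question 2. How can the team find out whether either marker is safe to exclude?**

It should run a pilot with one lineage antibody per channel, since pooling conceals which reagent excludes which cells. The panel also needs CD34, CD38, CD45RA, CD90 and CD49f, ideally with CD201 and GPI-80. After Fc blocking, fetal fluorescence-minus-one controls define positivity, while adult blood mononuclear cells provide a brightness comparison. The tallest fetal peak cannot be presumed negative.

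Next, the team transforms signals by asinh(x/cofactor), keeping background unimodal, and embeds equal live-singlet counts per sample in one UMAP. After checking that fetal clusters contain multiple donors, it overlays each lineage marker where stem cell markers converge among CD34+CD38−CD45RA− cells. Ordinary plots confirm the overlap in every donor, and continuous staining is reported by both intensity and percentage. Doubtful staining calls for titration, unmixing checks and another clone.

Finally, it calculates the proportion of phenotypic stem cells each exclusion would discard. Unless that is negligible, CD66c and CD33 stay out of dump gates and depletion cocktails, including purchased ones.

**Question 3. Which population determines how many cells are needed?**

The scarcest pilot population does, and it may be CD66c−CD33−. Its frequency must be counted directly, because multiplying the separate negative frequencies assumes independence. Starting cells equal target events divided by (gate frequency × viability × CD34 purity × recovery).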